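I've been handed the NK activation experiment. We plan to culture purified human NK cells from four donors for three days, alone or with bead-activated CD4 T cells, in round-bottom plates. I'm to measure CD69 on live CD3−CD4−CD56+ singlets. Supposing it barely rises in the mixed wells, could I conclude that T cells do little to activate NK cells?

My definition of a cell type comes from one setting, and I'd be applying it in another. Markers are only known to be exclusive where someone has looked. A genetic label for mouse vessel lining, for instance, also marks placental trophoblast, probably because that tissue expresses the same gene, so maternal blood spaces can pass for fetal vessels.

Could anything besides T cells carry CD3 here? Yes: NK cells acquire it on contact with activated T cells. Roughly 6–40% can stain positive, and many turn CD4-dim. I'd discard them from mixed wells only, and they're probably the most activated. A flat result might just mean I'd removed the responders.

So I'll check NK purity, label with 5 µM CFSE for 10–15 minutes at room temperature, quench and wash, all before mixing. Live CFSE-positive singlets will be my denominator everywhere, with CD56 confirmed and CD3-positive or CD4-dim events kept. Unlabelled T-only wells should leave that gate nearly empty.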